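Phage selection is meant to fish sugar-binding proteins out of a large library, by repeatedly capturing and regrowing the phages that display them. Each round enriches binders only modestly, possibly because they bind weakly and multiply slowly. After the customary three or four rounds, rare ones still go unseen.

A similar disappointment awaits anyone seeking sulfonamide-resistant mutants of laboratory E. coli. With most antibiotics, resistant colonies appear within two days, but under these drugs they need up to a week. In both methods, a stopping point suited to quick cases turns "not yet" into "never".

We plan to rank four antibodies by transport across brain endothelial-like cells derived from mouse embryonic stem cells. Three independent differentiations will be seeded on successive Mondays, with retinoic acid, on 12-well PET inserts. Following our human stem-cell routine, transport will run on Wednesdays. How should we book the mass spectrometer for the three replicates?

The bookings depend on an interval taken from another cell type. Wednesday corresponds to the last customary round of selection, or the two-day look at the plate, and the unfinished barrier to the binder or colony that has yet to show. Leakage would inflate permeability and blur the ranking. All three replicates could agree, since all would be equally premature.

The length of the wait has to be learned for each system. For unknown reasons, these mouse cells give only about 140 Ω·cm² on day 3, reaching 350–400 by day 7. Coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin, which gives over twice the resistance of laminin-511. Change the medium daily, maintaining 10 µM retinoic acid, and follow resistance. Move each transport assay to the following Monday or Tuesday, using inserts that have levelled off at 300 Ω·cm² or more, and book the spectrometer for the days after that.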